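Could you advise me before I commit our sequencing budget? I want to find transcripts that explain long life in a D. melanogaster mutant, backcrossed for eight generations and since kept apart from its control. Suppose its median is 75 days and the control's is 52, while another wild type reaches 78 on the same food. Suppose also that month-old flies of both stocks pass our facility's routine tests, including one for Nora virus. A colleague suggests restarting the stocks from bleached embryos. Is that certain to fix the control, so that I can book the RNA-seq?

Most people would backcross again, repeat the survival curves and start sequencing if the gap held. But separately kept stocks can carry different microbes, and an unnoticed infection can shorten the control's life in every cohort. Your list of longevity transcripts could then describe the difference between sick and healthy flies.

No, bleaching is not certain to work in your case. It restores lifespan in Nora-positive stocks, where the virus is the likely agent, although an accompanying microbe may be responsible. For a short-lived control that tests negative, it is simply the first thing to try.

1. Check that the negative results came from RT-qPCR with a positive control and a host reference gene, using pools aged beyond three weeks under your assay conditions. Titres in routine stocks are often low.
2. Even if the negatives hold, soak embryos in 3% bleach for 3 minutes and rinse twice in distilled water for 1 minute each. Treat both genotypes, because bleaching resets the microbiome and cleaning only one would build a new difference into your expression data.
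3. Let microbes recolonize from the food, and allow some weeks to rebuild the stocks.
4. Handle the cleaned lines separately, away from feces or used food from untested flies. Retest their descendants and aged flies from each cohort.
5. Measure survival of both genotypes, bleached and unbleached, at the same time.

Let that comparison decide the spending. If the control recovers and the gap closes, drop the search for a direct aging mechanism. If the control remains unusually short-lived, review the strain and its rearing before using it as a baseline. If it lives normally and the mutant still outlasts it, confirm the effect by rescue or an independent allele, and then sequence the cleaned flies. Until then, hold the booking.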